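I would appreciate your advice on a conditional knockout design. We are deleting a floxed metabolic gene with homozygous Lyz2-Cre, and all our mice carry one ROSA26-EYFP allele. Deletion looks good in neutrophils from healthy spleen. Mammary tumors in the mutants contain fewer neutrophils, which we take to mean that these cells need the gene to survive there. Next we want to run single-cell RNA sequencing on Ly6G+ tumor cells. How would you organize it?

First measure how many neutrophils inside the tumor are actually targeted. Reporter labeling there can be far below that in healthy spleen, even with two Cre alleles, so your Ly6G+ sample could consist largely of cells with an intact gene.

1. For initial planning, allow labeled fractions of 0.2 for tumor neutrophils and 0.5 for tumor monocytes, macrophages and CD11b+ dendritic cells. These values reflect one mammary model and one reporter, and not every lab finds the same, so your own measurements must replace them.
2. Pilot both genotypes at the sequencing endpoint. Identify populations by surface markers before looking at EYFP, and set the cutoff with a tumor-bearing mouse lacking Cre.
3. Analyze blood and lung from those animals. Lung neutrophils will probably be better labeled. If nearly all alveolar macrophages glow, the driver and reporter are functional.
4. Sort EYFP-positive and EYFP-negative tumor neutrophils and test their DNA for reporter recombination. The reason for low labeling is unknown: young cells may not have recombined yet, or recombined cells may fluoresce weakly. Assay your metabolic gene separately, because loci recombine at different rates.
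5. Estimate yield as live neutrophils × labeled fraction × sort recovery. For example, 80,000 × 0.2 × 0.5 gives 8,000 per mouse. Divide your requirement by that and round up, so 20,000 cells would take three mice per replicate.
6. Sequence reporter-positive cells from mutants and from controls with identical Cre and reporter copy numbers. To describe the whole neutrophil population, add a sample sorted only by surface markers, since the labeled subset may be atypical.
7. Revisit the survival interpretation. If few tumor neutrophils are targeted, their decline could be secondary to deletion in better-targeted cells, such as macrophages. Test that by depleting the candidate population or by transferring marked wild-type neutrophils into mutant and control hosts.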